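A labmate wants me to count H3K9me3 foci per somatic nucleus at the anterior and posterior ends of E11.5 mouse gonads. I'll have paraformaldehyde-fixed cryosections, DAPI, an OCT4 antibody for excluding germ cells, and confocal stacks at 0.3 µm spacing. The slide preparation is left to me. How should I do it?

Overlapping foci would be a worry in flat images, but finely spaced stacks let me count in three dimensions.

Mixed tissue does raise the possibility that one preparation won't serve every cell type. At this stage, routinely fixed germ cells can falsely appear to lack H3K9me3, perhaps through altered epitope availability, and assessing them takes extra fixation and nuclear spreads.

That may well happen on my slides. But it could only change my answer if germ cell signal entered the counts, and OCT4 removes those nuclei however their H3K9me3 looks. The somatic cells stain normally.

The ordinary preparation will do. I'll thaw, wash in PBS, block for 30 minutes, incubate overnight at 4 °C, and count both ends with identical imaging settings and thresholds.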